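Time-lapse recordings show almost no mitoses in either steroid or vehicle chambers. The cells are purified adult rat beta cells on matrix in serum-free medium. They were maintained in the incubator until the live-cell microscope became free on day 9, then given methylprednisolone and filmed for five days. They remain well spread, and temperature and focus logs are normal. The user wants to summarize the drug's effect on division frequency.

Reporting that the drug does not induce division would blame the compound for what may be an effect of culture age. Such cells can lose their proliferative response to glucocorticoids by day 6 and still look healthy. Filming longer or tracking more fields will not restore it. Describe this recording as inconclusive, and state that exposure began on day 9.

**Correct the schedule.** Start fresh cultures on 0.1–1 µM 6α-methylprednisolone in the incubator on day 1, or by day 3 at the latest. Refresh drug and medium every three days, including during filming. Keep the late microscope booking, since uninterrupted treatment recruits cells for roughly two weeks. Verify expansion with whole-well live counts against baseline and vehicle.

**Confirm the cause.** The window is not widely replicated, so record day 1 and day 9 starts from the same preparations for equal durations, each beside vehicle cells of matching age. Allow at least five days, because the first divisions take nearly four. A response in the early arm alone confirms timing. If neither responds, check dose, glucose and mitosis detection.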